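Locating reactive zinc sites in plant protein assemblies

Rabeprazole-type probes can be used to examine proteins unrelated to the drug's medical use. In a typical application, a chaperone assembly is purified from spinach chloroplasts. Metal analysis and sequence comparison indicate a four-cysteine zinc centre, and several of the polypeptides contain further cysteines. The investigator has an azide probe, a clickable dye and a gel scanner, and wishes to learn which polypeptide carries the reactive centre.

A quick incubation with probe alone may credit the centre to the wrong polypeptide. The label is held by a disulfide, and nearby thiols, including ligands freed as zinc departs, can detach or acquire it. The true target fades while a neighbour brightens. Blocking afterwards merely preserves the error.

The remedy is to alkylate during labelling. N-ethylmaleimide (NEM) rapidly caps free thiols, but coordinated cysteines largely resist it and remain reactive towards the probe, apparently because activation occurs at the metal.

Exchange the assembly into pH 7.5 buffer lacking reductants and chelators. Add fresh NEM together with 2 µM azide probe, incubate for 10 minutes at room temperature, and proceed directly to copper-free click chemistry and a non-reducing gel. Since the benefit is not established for most proteins, run parallel reactions at 0, 1, 10 and 50 mM NEM, selecting the lowest that yields a crisp, selective band. The non-activatable thioether probe should yield none.

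Pretreating with NEM is inappropriate for targets that are free cysteines or readily alkylated zinc sites.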